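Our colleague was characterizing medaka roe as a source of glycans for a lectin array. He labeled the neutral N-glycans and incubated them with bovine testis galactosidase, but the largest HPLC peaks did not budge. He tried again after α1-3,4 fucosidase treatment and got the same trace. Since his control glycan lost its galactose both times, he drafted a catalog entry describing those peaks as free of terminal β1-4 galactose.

The entry goes beyond his evidence. In zebrafish eggs, galactose attached β1-4 to another galactose escapes this enzyme and also protects the antenna from fucosidase. Those observations do not establish what his medaka peaks contain, but resistance to both enzymes warrants checking. His control demonstrated only that galactose comes off GlcNAc. He should measure compositions, fragment any species with unexplained hexose, and settle linkage with authentic standards or an enzyme verified on Galβ1-4Gal. Until the residue is demonstrated or excluded, the catalog should say "resistant, unresolved."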